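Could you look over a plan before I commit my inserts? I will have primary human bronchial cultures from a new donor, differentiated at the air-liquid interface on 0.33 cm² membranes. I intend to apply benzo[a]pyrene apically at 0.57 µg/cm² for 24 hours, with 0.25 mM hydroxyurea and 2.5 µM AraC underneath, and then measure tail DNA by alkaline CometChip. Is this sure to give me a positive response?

It is the right starting point, but a new donor means it isn't guaranteed. In bronchial cultures at the air-liquid interface, the monolayer recipe of 1 mM hydroxyurea and 10 µM AraC raises damage in vehicle controls. Your quarter-strength pair holds them near 20% tail DNA, adds no cytotoxicity itself, and reveals benzo[a]pyrene from about 0.57 µg/cm². Your dose therefore sits right where the signal begins, and that point may shift between donors.

Spend a few inserts on a short titration first. Use no inhibitors, half your planned concentrations, the planned pair, and double, all in the basal medium for the full 24 hours. Give each level both vehicle and 0.57 µg/cm² benzo[a]pyrene, and measure cytotoxicity too. Expect the inhibitor-free group to look negative, since repair intermediates must be trapped to show up as breaks.

If your planned pair separates benzo[a]pyrene from its own vehicle control, adds no cytotoxicity and doesn't push background beyond 20–30%, commit the remaining inserts. Otherwise, use the neighboring level that meets those conditions.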